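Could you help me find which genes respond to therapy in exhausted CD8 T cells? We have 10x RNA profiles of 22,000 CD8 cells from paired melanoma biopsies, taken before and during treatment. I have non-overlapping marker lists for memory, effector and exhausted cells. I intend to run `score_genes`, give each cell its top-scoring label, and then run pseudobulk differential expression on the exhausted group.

First replace `score_genes` with Adjusted Neighborhood Scoring. Binned controls match abundant markers poorly, giving even non-overlapping lists different offsets, so your exhausted group could swallow the others.

Pool all biopsies' CD8 cells and sort genes by mean log-normalized expression. Drop markers among the top 50 genes. For each list, remove its genes from the ranking, then give each marker the 100 consecutive genes whose average is nearest its mean. In each cell, subtract mean control expression from each marker and average the differences. Assign the highest-scoring label, checking against independently identified groups before testing genes.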